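A chemist who mixes biotin-bearing nanoparticles with excess streptavidin naturally expects so tight a binder to fill every site. Yet when the biotin's tether is no longer than the surrounding polymer brush, loading can fall about tenfold short, probably because the brush engulfs it. Shortening the surrounding chains greatly improves binding.

The general point is that high affinity and surplus reagent do not guarantee access to a crowded site.

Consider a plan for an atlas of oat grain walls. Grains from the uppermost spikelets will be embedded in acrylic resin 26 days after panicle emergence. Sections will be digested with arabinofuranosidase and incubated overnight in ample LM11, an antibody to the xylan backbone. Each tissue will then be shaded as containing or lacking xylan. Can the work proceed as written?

The plan treats a generous incubation as sufficient to find every site, although sheltered sites may remain empty throughout. LM11 stands where streptavidin did, the backbone replaces biotin, and the groups attached along it form the brush. Digestion thins this brush only partly. In oat of this age, three to four cell layers inside the aleurone remain virtually unstained, and the atlas would wrongly show them as lacking xylan. The same layers stain strongly after alkali, probably because acetyl groups are the remaining obstacle.

The protocol therefore needs another step. A chemist can build a shorter coating, but a wall must be opened after it is made. Soak sections in 2 M urea for 30 minutes, wash, and apply NaOH, taking 0.1 M for 30–60 minutes as a starting point. Return them to neutrality in PBS before labeling. Use the least severe treatment beyond which signal stops rising, and shade no tissue as negative until it has been examined this way.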